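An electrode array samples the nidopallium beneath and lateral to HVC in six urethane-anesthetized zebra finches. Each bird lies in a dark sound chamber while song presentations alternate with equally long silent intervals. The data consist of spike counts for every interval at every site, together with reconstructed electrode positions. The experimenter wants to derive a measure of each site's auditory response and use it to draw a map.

A hasty subtraction would credit hearing with movement-driven activity if song made the birds hop. To see why, approximate firing as R = B + A × playback + M × movement, where B is baseline and playback is 0 or 1. Song minus silence then equals A + M × (difference in movement).

Awake finches may hop even in darkness, so removing that last term requires selecting still birds. These birds are anesthetized, and the term is already zero. Subtract mean silent firing from mean song firing at each site, keep all six birds, and map the difference as auditory.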